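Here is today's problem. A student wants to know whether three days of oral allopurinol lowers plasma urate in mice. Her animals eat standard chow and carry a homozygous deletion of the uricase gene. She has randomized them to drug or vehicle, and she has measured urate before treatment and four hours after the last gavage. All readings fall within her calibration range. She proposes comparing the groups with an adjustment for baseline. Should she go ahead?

Think back to when a short mouse urate experiment needs extra suspicion. It is when we rely on oral oxonic acid to block uricase and predict the rise from injections. In chow-fed ICR mice, 1.5 g/kg twice daily for up to three days can leave four-hour urate close to saline, and adding inosine gets you only around 120 µM. Yet in Kunming mice, a week of oral inhibitor alone at 250 mg/kg daily can raise urate, with kidney injury. Laboratories get mixed results, so you would pilot your own regimen and sampling time.

Now look at her animals. They have no uricase gene. There is no enzyme to inhibit incompletely and no inhibitor to wear off, and she already knows every starting concentration.

So yes, she goes ahead. She fits final urate as a function of treatment group and baseline urate, inspects the residuals, and reports the treatment coefficient with its confidence interval. Because she randomized, that coefficient estimates the effect of allopurinol at her chosen time.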